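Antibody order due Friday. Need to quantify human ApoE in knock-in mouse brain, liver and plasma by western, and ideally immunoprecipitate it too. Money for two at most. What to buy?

I'd buy goat polyclonal anti-ApoE, Millipore AB947, which is widely used for human ApoE westerns and immunoprecipitation. Add a rabbit monoclonal such as Abcam's EPR19392, checking the current datasheet for your applications. If you can only afford one, get the goat.

Pull down with the goat on protein G, then blot with the rabbit and a cross-adsorbed secondary. Avoiding mouse primaries matters because anti-mouse secondaries detect endogenous IgG light chain near 25 kDa and heavy chain near 50 kDa, flanking ApoE at 34 kDa.

Homozygous knock-ins have no mouse ApoE, so cross-reactivity only matters in heterozygotes, where you need confirmed human specificity. Avoid isoform-specific clones, and borrow knockout tissue as a negative control. Start with 20 µg tissue protein or 0.2 µl plasma alongside recombinant standards. The mouse clone WUE-4 under-detects sialylated ApoE. These two may be unaffected, but sialylation varies between tissues, so check once with and without neuraminidase before comparing across them.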